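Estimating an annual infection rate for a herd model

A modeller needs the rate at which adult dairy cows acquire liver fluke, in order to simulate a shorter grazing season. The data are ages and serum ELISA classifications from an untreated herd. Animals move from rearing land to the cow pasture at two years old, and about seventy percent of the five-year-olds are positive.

Consider how a cow comes to test negative after t years on the cow pasture. She must lack antibodies from rearing and also have escaped new infection.

Let h be the fraction positive on entry, r the fraction of those remaining positive without reinfection, and λ a constant adult infection rate. Assuming independence, an accurate test and lasting antibodies after adult infection, prevalence P satisfies

1 − P = (1 − hr) exp(−λt).

The obvious estimate, −ln(1 − P)/t, requires hr = 0. However, a few surviving flukes can apparently keep many untreated cows positive for years. If hr were 0.7, these data would give λ = 0. Field evidence is too sparse to fix r, so prevalence cannot identify λ.

Numerical antibodies and faecal tests indicate which term dominates. Moderate values declining with age, with few eggs, favour persistence. Consistently high values, strong coproantigen and several shedders favour reinfection.

To estimate λ, make h zero. Follow n uninfected, seronegative cows from turnout to housing, excluding other exposures. If k seroconvert, λ = −ln(1 − k/n) per season. Repeat in wet years.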